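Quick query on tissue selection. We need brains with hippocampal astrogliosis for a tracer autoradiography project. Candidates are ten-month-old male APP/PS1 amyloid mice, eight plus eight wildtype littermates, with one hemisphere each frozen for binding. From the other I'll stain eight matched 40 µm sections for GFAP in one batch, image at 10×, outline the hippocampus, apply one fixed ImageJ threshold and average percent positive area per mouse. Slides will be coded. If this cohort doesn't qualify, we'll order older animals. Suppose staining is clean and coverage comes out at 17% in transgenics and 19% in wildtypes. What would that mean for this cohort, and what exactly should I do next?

By ten months, the common APP/PS1 lines should have hippocampal plaques with reactive astrocytes around them, even in males. A flat result would surprise me enough to ask what the measurement captures. I wouldn't read anything into the two-point reversal without knowing the spread between mice.

One staining batch, matched sections and coded slides make batch effects and observer bias unlikely. Averaging per mouse is right, and eight per group should reveal a large difference. A genotype mix-up or unexpectedly light pathology is possible, but either would have to affect much of the cohort to erase a strong effect.

What bothers me is the 19% in wildtypes. Healthy hippocampal astrocytes already express plenty of GFAP, and at 10× through 40 µm their processes overlap into substantial coverage. A fixed threshold counts a modestly stained process and an intensely reactive one alike once both pass the cutoff. Amyloid-associated gliosis is also focal, so averaging over the whole hippocampus dilutes the clusters among quieter tissue. Clean staining fixes neither problem, and similar coverage could therefore conceal quite different astrocytes.

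Adjusting the threshold until the groups separate would prove nothing, and older animals could give me the same ambiguity. The distinguishing evidence should already be on the slides: swollen cell bodies and thick processes gathered into rosettes, compared with evenly spaced, slender cells. That focal pathology is also what the autoradiography needs.

I'd read 17% versus 19% as inconclusive, and I think the cohort probably has astrogliosis that coverage missed. Keep the frozen hemispheres and don't order older mice on this result. Next, re-examine the existing slides at 20–40×, still coded, scoring each mouse for astrocyte hypertrophy and focal clustering in the hippocampus. Use those scores against the wildtypes to qualify the tissue.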